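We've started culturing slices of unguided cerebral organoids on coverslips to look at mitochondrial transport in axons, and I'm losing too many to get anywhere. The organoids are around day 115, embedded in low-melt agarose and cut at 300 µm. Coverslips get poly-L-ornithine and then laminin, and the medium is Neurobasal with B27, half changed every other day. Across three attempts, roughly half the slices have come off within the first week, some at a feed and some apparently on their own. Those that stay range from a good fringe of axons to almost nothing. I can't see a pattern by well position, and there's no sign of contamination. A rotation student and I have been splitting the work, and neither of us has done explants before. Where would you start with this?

I'd start with how the slices settle, since freely submerged slices often never grip. Plate in just enough medium to cover them, leave for 2 to 4 hours in a humidified incubator, top up gently and leave untouched for three days. Then feed slowly down the wall.

Also check how long each of you holds slices after cutting. Days of floating can stop them sticking. The limit is uncertain, so plate after only 1 to 3 hours of recovery.

If losses continue, check these in order:

- Agarose can hold tissue off the glass, so tease it away.
- The coating may be weak. Acid-wash the glass and use 20 µg/mL laminin, never letting it dry.
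- Variable outgrowth probably reflects mixed regional identity or necrosis, so choose translucent, neuron-rich edges, even if the core has dropped out.

Next time, split each organoid's slices between your current coating and added 1:50 Matrigel, recording who plates and feeds. If both fail, anchor slices with a few microlitres of neat Matrigel.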